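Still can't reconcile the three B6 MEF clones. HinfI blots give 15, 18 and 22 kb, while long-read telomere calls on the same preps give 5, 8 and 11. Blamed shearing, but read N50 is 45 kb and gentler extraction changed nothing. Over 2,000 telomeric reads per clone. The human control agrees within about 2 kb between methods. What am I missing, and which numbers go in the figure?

You're most likely seeing subtelomeric DNA, and both measurements are right. HinfI fragments extend to the nearest cut site, while the long-read calls count only the repeat tract. Your gaps are 10, 10 and 11 kb, as expected for the average HinfI flank in B6, whereas shearing or read-length bias should hit the longest clone hardest. Mouse ends can carry long stretches of satellite DNA poor in restriction sites, while 2 kb is typical for human flanks.

1. Check your existing reads by measuring from each telomere boundary inward to the first HinfI site. Count reads that end before a site as lower bounds, since dropping them hides the longest flanks.
2. Add flank to tract and compare that distribution with the blot. A match settles it. If too few reads reach a site, run equal amounts of digested DNA from the clones and wild-type B6 on one gel, and fit mean fragment length against total lane signal. Only repeats bind probe, so the intercept at zero signal should be near your gap.
3. If a gap remains, check that the blot mean corrects for longer telomeres binding more probe, and that your pipeline retains the poorly mapping short-arm ends.

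Put 5, 8 and 11 kb in the main figure as telomere repeat length, showing the per-read distributions and stating whether these are means or medians. Show the blot alongside or in the supplement as HinfI terminal restriction fragment length, without subtracting anything. It independently confirms both the ranking and the spacing of your clones, but use repeat lengths for any comparison with the human control.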